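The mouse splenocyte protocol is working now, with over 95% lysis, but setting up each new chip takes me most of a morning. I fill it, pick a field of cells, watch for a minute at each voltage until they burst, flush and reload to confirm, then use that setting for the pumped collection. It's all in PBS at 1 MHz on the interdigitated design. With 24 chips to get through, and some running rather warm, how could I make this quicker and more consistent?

I'd calibrate once under flow and use that setting across the batch. In PBS at 1 MHz, negative dielectrophoresis parks stationary cells over the weak-field electrode centres, whereas flow carries them across the strong-field edges. Your static test may therefore overestimate the voltage, warming the chips and even bursting cells by heat. How much is uncertain for splenocytes, so step down from your usual setting.

On three chips, test about five voltages at your collection flow rate and cell density. Discard three outlet dead volumes per step, then count intact cells against a power-off control, checking that cells aren't accumulating on the electrodes. Choose about 10% above the lowest voltage giving 95% lysis. Keep the flow rate fixed, since faster flow needs more voltage.

For the rest, measure PBS-filled impedance or current, check the voltage at the pads, and count one outlet sample. Recalibrate only chips that fail or differ by over 10 to 15%.

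PBS heats readily, so mount chips on an aluminium block and energise only during flow. If they're still warm, try bursts or a low-conductivity isotonic sucrose buffer, recalibrating for either.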